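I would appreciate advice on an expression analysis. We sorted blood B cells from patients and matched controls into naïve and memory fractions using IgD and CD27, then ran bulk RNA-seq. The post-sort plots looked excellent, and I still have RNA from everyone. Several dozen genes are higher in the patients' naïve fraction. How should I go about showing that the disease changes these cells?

Naïve B cells carry essentially unmutated receptors, whereas most memory cells carry mutations. Sequence receptors from your spare RNA and compare mutations per sequence between groups, remembering that one or two do not establish memory. Unequal memory contamination could explain your genes, and post-sort plots merely repeat the original markers. Fluorescence sorts often look fairly clean, but findings vary between laboratories, so test yours. If contamination differs, include it in a sensitivity analysis. Reserve extra CD20, CD21 and CD24 gates for proven contamination, since they sacrifice cells, are only computationally tested and leave disease confounding.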